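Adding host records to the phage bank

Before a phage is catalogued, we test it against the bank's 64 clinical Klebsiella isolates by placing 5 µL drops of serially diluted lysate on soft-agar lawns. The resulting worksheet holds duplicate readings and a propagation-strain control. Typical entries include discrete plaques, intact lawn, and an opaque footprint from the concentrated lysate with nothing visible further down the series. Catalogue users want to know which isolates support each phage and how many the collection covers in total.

1. Sort the readings into plaques, zone only, and no effect. Work out efficiency of plating only from countable plaques, because a footprint supplies no count.
2. Hold every zone-only pair for a broth test before classifying it. Entering it as a non-host can understate coverage, since infection may yield progeny yet spread too poorly to make a plaque. Entering it as a host can overstate coverage, since capsule depolymerases, bacteriocins, abortive infection and lysis from without also leave zones. Repeating the plate cannot separate these causes.
3. Add one phage to an exponential-phase culture of the isolate at roughly 0.1 phage per cell, and titrate a starting sample. For 10^8 cells per mL, use 10^7 PFU per mL. Higher doses can hide new phage and encourage lysis from without.
4. Prepare three controls. Phage in medium alone shows changes unrelated to cells, phage with its propagation strain shows that amplification works, and uninfected isolate exposes resident phages.
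5. Incubate everything at 37 °C with shaking for 24 hours, allowing progeny to accumulate.
6. Spin out the cells and titrate the supernatant on the propagation strain, because the phage is known to plaque there.
7. Compute log10(final titre / starting titre), using duplicates in each of at least two independent experiments. Accept only a repeatable increase larger than titration error and any shift in the medium-only control. Rerun marginal pairs, because real increases can be just severalfold, although some exceed a thousandfold.
8. Catalogue positives as "amplified in broth without forming plaques" and include them in total coverage. Use "no amplification detected under these conditions" for negatives. Most pairs will probably be negative, but the evidence is too limited to predict a rate, so test each one.
9. Mark zone-only pairs awaiting testing as "host status undetermined", so that users do not discard them. Make no claim about growth suppression without separate killing curves.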